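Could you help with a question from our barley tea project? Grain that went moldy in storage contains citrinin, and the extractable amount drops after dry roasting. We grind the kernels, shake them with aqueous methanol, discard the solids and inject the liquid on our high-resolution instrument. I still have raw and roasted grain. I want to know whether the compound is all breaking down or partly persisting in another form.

The solids you discard contain the starch, along with any citrinin covalently attached to it. You will need enzymes to release that material.

Make a reference first. Dry 200 µg citrinin with 100 mg dampened soluble starch, roast at 140 °C for 60 minutes, and digest in 2 mL water with 100 µL heat-stable α-amylase (95 °C, 30 minutes). Include single-ingredient controls. Do not substitute methyl glucoside, which can use up citrinin without producing recognizable conjugates.

After acetonitrile precipitation and dilution, look ahead of the citrinin peak for [M+H]⁺ 369.1544 and 531.2072, within 5 ppm. These are the glucose and disaccharide conjugates minus water and CO₂. The ester retaining CO₂ scarcely registers.

Next, treat 1 g barley in 4 mL acetate buffer (50 mM, pH 4.9) with 200 µL amylase under the same conditions, followed by 1 mg amyloglucosidase overnight at 55 °C. Expect weak signals, and borrow a triple quadrupole if possible. This approach has little validation, so match any 369 peak to your reference and compare it with raw grain.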